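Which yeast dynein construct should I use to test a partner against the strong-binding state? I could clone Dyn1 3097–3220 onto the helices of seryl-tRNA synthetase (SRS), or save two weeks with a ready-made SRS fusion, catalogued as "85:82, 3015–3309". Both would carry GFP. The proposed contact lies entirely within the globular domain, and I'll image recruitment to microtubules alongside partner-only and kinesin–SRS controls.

Best answer: People will warn you about the partner binding SRS, but your kinesin control would expose that. The real difference between your options is how they connect a shape-changing domain to its support. A continuous coiled coil passes its alignment along to whatever sits at the tip, so two constructs can contain an identical binding domain and still behave differently.

Your ready-made fusion connects through the native stalk, and its name is misleading. The 85:82 fragment is 3019–3309. With four extra residues, 3015–3309 behaves as the weak 89:82 register. It puts less dynein on the microtubule and can recruit less partner even at equal occupancy, so the shortcut might cost you the interaction.

Make the 3097–3220 graft, whose microtubule affinity is roughly nine times higher. Flank the domain directly with 23 residues of the outgoing SRS helix and 29 of the return helix, express at 16 °C, and purify at pH 8.0. Look for a Kd near 1 µM before adding partner. If stalk contacts later seem likely, move to 3019–3309 with a K3077C/A3250C disulfide in non-reducing buffer. Because the graft's state is inferred from affinity, confirm any preference with the whole motor domain, comparing no nucleotide against ATP plus vanadate.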